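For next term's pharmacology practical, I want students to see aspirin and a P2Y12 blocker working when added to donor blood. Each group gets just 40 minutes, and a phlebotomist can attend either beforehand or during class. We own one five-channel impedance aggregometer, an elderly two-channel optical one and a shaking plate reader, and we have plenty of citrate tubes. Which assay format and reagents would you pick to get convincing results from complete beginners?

I'd use the impedance aggregometer with citrated whole blood, aspirin and cangrelor. It needs no centrifugation, and students watch five traces develop together in about ten minutes. Ticagrelor is a good substitute, but avoid clopidogrel and prasugrel, which are prodrugs and won't work when added to blood.

Have the phlebotomist come beforehand, so the blood rests for at least 30 minutes at room temperature and is used within three hours. Long classes will need a second draw. With the usual consent and approval, recruit a donor who has avoided aspirin for ten days and other NSAIDs for several, and have a backup. Allow about 3 mL per group.

Give each group tubes with coded drugs to identify, at final concentrations of 100 to 500 µM aspirin or 1 µM cangrelor, with matched vehicle and DMSO at or below 0.2%. Make the aspirin fresh because it hydrolyses, and incubate for 15 minutes during the briefing. Run vehicle and aspirin with 0.5 mM arachidonic acid, then vehicle and cangrelor with 6.5 µM ADP. Use the fifth channel for both drugs with 32 µM TRAP, which should show that the platelets can still respond.

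On a Multiplate, mix 300 µL blood with 300 µL warm diluent, incubate for three minutes, add agonist and record for six. Use saline with 3 mM CaCl₂ for ADP and TRAP, and plain saline for arachidonic acid. Expect aspirin to nearly flatten its trace and cangrelor to reduce the ADP response markedly. Beginners often leave the agonist on the cuvette wall, so have them practise dispensing below the surface.

If several groups must work simultaneously, use the plate reader with platelet-rich plasma prepared beforehand (200 g for 10 to 15 minutes). Shake for five minutes at 37 °C and read near 595 nm against platelet-poor plasma. Keep the optical instrument for demonstrating shape change. Either way, rehearse once and save the traces in case a donor responds poorly.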